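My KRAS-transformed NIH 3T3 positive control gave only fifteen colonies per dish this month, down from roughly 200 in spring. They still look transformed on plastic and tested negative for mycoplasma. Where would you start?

I'd start by thawing an early vial, ideally from spring or before. Transformed 3T3 cultures can drift or lose KRAS expression while still looking the part. Keep them subconfluent, and under selection if the construct allows.

Next I'd suspect a new serum lot, then the gel being too hot or too concentrated. Aim for 0.3 to 0.35% on top, at 37 to 40°C when the cells go in.

Plate the fresh thaw and current cells side by side, in both current serum and the spring lot or a proven one. If only the thaw works, replace your culture. If serum decides it, switch lots. If everything fails, remake the agar and 2× medium and check the water bath with a thermometer. A RAS blot can flag lost expression while you wait.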